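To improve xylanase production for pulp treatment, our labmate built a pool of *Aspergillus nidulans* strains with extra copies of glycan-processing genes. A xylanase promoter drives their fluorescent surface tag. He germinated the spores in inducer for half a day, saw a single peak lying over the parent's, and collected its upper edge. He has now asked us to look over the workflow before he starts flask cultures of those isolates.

Redo the sort with protoplasts from mycelium that has been induced for several days. The upper edge of a parent-like peak may be mostly noise. Extra glycan-processing capacity probably pays off only when plenty of enzyme is moving through the cell, which is unlikely after half a day.

He should pregrow pool and parent on glucose, shift both to xylan, and harvest when secreted xylanase increases sharply. Three days is a reasonable first guess. He should then digest the walls in buffer containing 1 M sorbitol, filter, and sort at low pressure. The surface tag is no reason to avoid digestion, since useful fluorescence can persist, though he should confirm that under the microscope.

Only cells beyond the parent's distribution merit collection, and their absence calls for a later harvest. Sorting a threefold excess into stabilized medium allows for losses.

The approach has little validation, and its mechanism is uncertain. Broth xylanase from selected clones, random clones and a marker-matched parent will show whether it works in this species.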